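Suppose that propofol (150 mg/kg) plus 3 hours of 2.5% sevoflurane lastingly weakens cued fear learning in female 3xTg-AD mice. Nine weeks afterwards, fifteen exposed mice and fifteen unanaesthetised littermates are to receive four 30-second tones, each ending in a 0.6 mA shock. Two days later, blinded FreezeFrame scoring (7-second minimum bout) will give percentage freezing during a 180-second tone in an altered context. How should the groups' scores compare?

Pairing the tone with shock teaches a mouse to freeze when it hears that tone again. Testing in an altered context reduces the contribution of fear of the training chamber, so the score mainly reflects the tone–shock association. Nine weeks is far too long for either anaesthetic to remain, and a mouse that formed a weaker association should freeze less.

The 7-second minimum deserves a moment's thought, because it is a strict criterion that discards shorter pauses. Could it manufacture or hide the difference? To reverse the comparison, the exposed mice would need to gather their lesser freezing into long bouts while the more frightened controls froze only in brief snatches. Weaker fear generally does the opposite, producing shorter and more interrupted bouts. To hide the difference, the criterion would need to push both groups close to zero, but four pairings at 0.6 mA should produce sustained freezing in controls, and a 180-second tone leaves ample room for it. The same rule is also applied blind to every animal. It will lower the absolute percentages and may alter the size of the gap, but it should preserve its direction.

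Individual scores will overlap, and whether fifteen mice per group give statistical significance depends on how large the impairment is. On average, the exposed mice should spend a lower percentage of the tone freezing than their unanaesthetised littermates.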